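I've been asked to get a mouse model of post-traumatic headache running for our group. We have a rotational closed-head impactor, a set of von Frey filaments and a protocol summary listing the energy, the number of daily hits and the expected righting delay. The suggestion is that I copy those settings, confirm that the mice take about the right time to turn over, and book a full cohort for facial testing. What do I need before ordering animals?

My summary is missing the spot on the head. That could decide the whole experiment, since hits over bregma can sensitize the periorbital skin while the same hits roughly 5 mm forward barely move thresholds. I wouldn't catch the difference with a stopwatch. Both delay righting similarly, and being knocked out doesn't guarantee trigeminal sensitization.

So I'll look up the original site and borrow effect sizes only from work that matches mine. I'll set the head by external landmarks, ink the piston and adjust until the mark sits over bregma.

My first order should cover just a pilot, with shams, bregma hits and any other position we might use, keeping impact energy equal. From threshold = sham mean + site effect, I can get the difference between sites and its confidence interval, then size the cohort. The evidence is slim and gives no sharp boundary, so I want to see this on our rig.

For confirmation I'll use grimace around day five and trigeminal Egr1 around day seven. Brain glial markers won't settle it, since they can rise without allodynia.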